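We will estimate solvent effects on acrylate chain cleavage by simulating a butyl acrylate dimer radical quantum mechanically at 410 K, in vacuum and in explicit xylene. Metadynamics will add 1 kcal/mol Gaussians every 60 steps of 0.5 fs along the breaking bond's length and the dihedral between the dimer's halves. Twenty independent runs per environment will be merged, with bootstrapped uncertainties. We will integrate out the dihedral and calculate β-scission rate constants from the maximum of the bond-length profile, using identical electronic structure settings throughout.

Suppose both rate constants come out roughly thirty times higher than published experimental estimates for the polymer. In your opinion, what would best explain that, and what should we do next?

At 410 K, RT is about 0.81 kcal/mol, so a factor of thirty corresponds to a barrier roughly 2.8 kcal/mol too low. Its appearance in both environments points to something they share.

Bond length alone could hide other motions and allow recrossing, which would inflate the rates. But explaining the whole gap would require a transmission coefficient near 0.03. β-scission is dominated by stretching one bond, you sample the main torsion, and the carbons should rehybridize quickly, so a factor of a few is more plausible.

Your deposition is also aggressive, with hills larger than RT arriving every 30 fs. That could distort the profile by a few kcal/mol, and bootstrapping would miss any bias common to all runs. However, filling the reactant well too quickly tends to overshoot the barrier and give slower rates, so it is a poorer explanation for your direction of error.

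The electronic structure method needs no unusual failure. Errors of 3 kcal/mol in radical barriers are ordinary for the density functionals or semiempirical methods affordable in such dynamics. Identical settings largely cancel that error in the xylene/vacuum ratio, but preserve it in each absolute rate.

My best explanation is therefore an underestimated electronic barrier, with smaller contributions possible from the dimer model and the indirect experimental estimates. Next, locate the gas-phase reactant and transition state, recompute their energies with a method such as DLPNO-CCSD(T), and apply the barrier correction to both profiles. An increase near 3 kcal/mol would close the gap. Check a few runs with smaller, less frequent hills before trusting a modest solvent effect.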